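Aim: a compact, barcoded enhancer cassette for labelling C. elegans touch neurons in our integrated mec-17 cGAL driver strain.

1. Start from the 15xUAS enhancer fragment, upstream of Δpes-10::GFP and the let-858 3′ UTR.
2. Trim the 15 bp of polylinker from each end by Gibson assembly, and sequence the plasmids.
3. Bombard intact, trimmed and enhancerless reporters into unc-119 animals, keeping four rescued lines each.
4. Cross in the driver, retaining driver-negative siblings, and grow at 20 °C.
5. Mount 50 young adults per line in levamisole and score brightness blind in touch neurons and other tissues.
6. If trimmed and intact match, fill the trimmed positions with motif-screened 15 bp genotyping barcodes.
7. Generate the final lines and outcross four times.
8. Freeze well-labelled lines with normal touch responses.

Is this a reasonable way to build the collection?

The step to examine most closely is the move from trimming to filling. Showing that we can remove a sequence does not show that any replacement will be harmless, since a barcode could create a binding site or alter spacing. Here, though, we are replacing polylinker outside the UAS repeats. All fifteen Gal4 sites remain, and filling the positions restores the original spacing. The barcodes are motif-screened, and the final lines must label well before freezing, so a damaging sequence has a further chance to be caught.

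Could the cloning change the enhancer itself? Repeats can misassemble during Gibson reactions or collapse in bacteria, but the array is only a few hundred bases long, and sequencing will reveal missing sites in the test constructs.

Bombardment gives us different insertion sites and copy numbers, and some rescued lines may carry extrachromosomal arrays. Four lines per construct could therefore hide a modest brightness difference, as could a strong driver working near saturation. That would matter if we were measuring enhancer strength precisely. We only need reliable labelling, however, and unstable transmission should become apparent during the crosses.

We should also ask whether the glow really reflects cGAL. The minimal promoter can leak, and adult gut autofluoresces, but enhancerless reporters, driver-negative siblings and scoring of other tissues separate those signals from driven expression. The let-858 UTR is a sensible choice for low background, and cGAL uses a Gal4 binding domain that works well at 20 °C. Levamisole paralyses the mounted animals without removing accumulated GFP. Strong expression or a disruptive insertion might impair the neurons, which the final touch test addresses, while outcrossing clears much of the unlinked damage.

I would build the collection as planned, and I am fairly confident it will deliver useful lines. The remaining risk is an occasional dim line caused by its barcode or insertion site, and the existing selection step should remove those.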